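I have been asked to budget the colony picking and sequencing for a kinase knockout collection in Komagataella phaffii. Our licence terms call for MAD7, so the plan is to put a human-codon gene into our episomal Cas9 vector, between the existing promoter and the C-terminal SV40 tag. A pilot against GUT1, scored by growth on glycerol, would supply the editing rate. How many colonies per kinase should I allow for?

The natural move is to swap the nuclease and scale up from the pilot, but I would be budgeting around a needlessly weak construct. Human-codon MAD7 with the SV40 nuclear localization signal disrupts GUT1 in only a few percent of transformants on average. With the signal from this yeast's Set7 protein, I can expect over half.

For a 95% chance of at least one knockout at frequency p, I need ln(0.05)/ln(1 − p) colonies, rounded up. That means 99 if p is 0.03, and five if p is 0.5.

Even the better pilot would flatter the collection, since other loci often edit far less well. I'll use Set7 for the kinases too, as a cheap gamble that its lead carries over. Each gene needs at least two guides beside TTTN motifs, because some guides do nothing. I also need sequencing, as about a third of edited genes carry in-frame changes.

I'll have the vector built with one C-terminal Set7 signal, check it at GUT1, and set the budget from frameshift rates at a first few kinases.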